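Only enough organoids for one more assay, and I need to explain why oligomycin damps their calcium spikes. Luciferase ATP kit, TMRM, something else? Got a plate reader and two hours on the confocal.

I'd use the luciferase ATP kit. The main question is whether oligomycin leaves the organoids short of ATP or damps spikes despite glycolysis keeping up, and either result narrows your explanation. TMRM will probably show modest hyperpolarisation in both cases.

Run vehicle, your usual oligomycin dose, and oligomycin plus 10 to 20 mM 2-deoxyglucose in glucose-free buffer as a depletion control. Aim for five or six wells each for the first two and two or three for the control. For the main comparison, use the same buffer, temperature, agonist and exposure time as in your calcium recordings, since an ATP fall at an hour can't explain damping at five minutes.

Unequal organoid size will be your biggest source of noise, so match sizes and take brightfield pictures before treatment to normalise to estimated volume. Keep residual matrix low and equal. Use a lysis reagent suitable for 3D cultures, shake hard for five minutes, and read in white plates after the kit's recommended incubation. Run ATP standards in your buffer before committing any organoids, so that a dead reagent doesn't cost you the experiment.

A substantial fall supports energy shortage, plausibly slowing store refilling by SERCA, although it won't prove causation, since oligomycin can also damp spikes by raising reactive oxygen species (ROS). If ATP holds while the depletion control drops, bulk depletion is unlikely, leaving local ATP supply, a changed ATP/ADP ratio or ROS as candidates. The ROS effect varies between preparations and may not apply to organoids, so leave it open until you have more to check whether ROS rise and the mitochondrial antioxidant MitoTEMPO (10 µM) protects the spikes.

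TMRM is the better choice if you have only three or four organoids, because each serves as its own control. Load at about 20 nM for 45 to 60 minutes before your slot and keep it in the bath. Using low laser power, record five minutes of baseline and 15 minutes of oligomycin, then finish with 2 to 5 µM FCCP. Brightening argues against lost driving force for mitochondrial calcium uptake, while dimming suggests the mitochondria were consuming ATP to maintain their potential. If you already know ATP holds, use the slot to compare oligomycin's effect on spikes with and without MitoTEMPO, with TMRM as the fallback.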